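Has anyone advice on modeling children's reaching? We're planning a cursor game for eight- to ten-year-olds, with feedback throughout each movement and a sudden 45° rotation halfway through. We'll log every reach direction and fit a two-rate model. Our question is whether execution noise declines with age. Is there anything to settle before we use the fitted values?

Check whether noise stays constant. In healthy adults, residual variance and group-mean lag-one autocovariance jump at onset, a pairing better explained by planning than execution noise. Children may differ, so plot both in 21-trial windows, averaged across children. Keep constant noise if it predicts both, or for learning rates alone. If both jump, give fast planning variance an extra κ²E[x²], fitting κ and predicting the fast state x from only the model and schedule. Nobody has pinned down whether state or error matters, so also try error scaling before comparing ages.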